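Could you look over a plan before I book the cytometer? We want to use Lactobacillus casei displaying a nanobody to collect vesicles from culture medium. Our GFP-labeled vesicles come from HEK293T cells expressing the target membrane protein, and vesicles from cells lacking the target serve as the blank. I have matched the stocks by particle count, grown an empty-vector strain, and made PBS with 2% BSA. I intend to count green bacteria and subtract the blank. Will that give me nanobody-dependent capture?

Your blank vesicles still carry HEK293T glycoproteins, and nothing in your buffer occupies bacterial sugar-binding sites. Albumin cannot do that job. With enveloped particles, controls lacking the target can adhere to lactobacilli more than target-bearing particles do, probably through lectins. If your vesicles behave similarly, you will subtract away real capture.

First, supplement your buffer with methyl-α-D-mannopyranoside at 9.7 mg/mL, which is 50 mM. Set up eight tubes covering both vesicle types, both strains, and buffer with or without sugar. Use 3 × 10⁷ washed bacteria and equal vesicle doses. After 4–5 hours at 4°C, wash, fix in 4% formaldehyde, and acquire.

Look for a severalfold drop in blank binding, to a similar level on both strains, with little change in target capture by the display strain. Report all four values in sugar, and take the difference between strains with target-bearing vesicles as your answer.

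This approach rests on limited work with L. rhamnosus and virus-like particles, so your paired tubes matter. If background lingers, titrate the sugar or try another competitor.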